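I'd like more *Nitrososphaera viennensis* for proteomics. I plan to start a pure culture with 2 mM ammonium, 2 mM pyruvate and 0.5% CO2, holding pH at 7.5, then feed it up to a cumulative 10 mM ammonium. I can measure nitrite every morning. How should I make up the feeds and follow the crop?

Most people would fear nitrite poisoning, but you can only reach about 10 mM, and nearly twice that slows growth just modestly. Look instead at what is supplied once while demand keeps accumulating. A supporting ingredient can run low and halt construction even as other activity persists. Isolated muscle stretched in simple buffer, for instance, signals growth without detectably making extra protein, possibly for want of nutrients.

For you, that ingredient is probably pyruvate, which is used up neutralizing peroxide. Without more, cell numbers can flatten while nitrite rises, and you would overestimate your crop.

Put pyruvate in the feeds, keeping its total at no less than half the total ammonium, or 5 mM by the end. Measure cells throughout, especially late. If they stop increasing while nitrite continues, check and restore that ratio immediately, and confirm recovery by counting.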